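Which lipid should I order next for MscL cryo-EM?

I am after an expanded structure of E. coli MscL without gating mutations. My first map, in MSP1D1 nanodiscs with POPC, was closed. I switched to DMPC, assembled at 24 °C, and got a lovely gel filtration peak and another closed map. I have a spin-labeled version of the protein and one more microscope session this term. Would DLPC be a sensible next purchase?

Best answer: What stands out is that your membrane is enclosed by a scaffold, so bulk thickness may predict the wrong conformation. Order DSPC. Although long and saturated, it can flatten and expand MscL in discs, where DMPC leaves it shut. Assemble at room temperature, far below its 55 °C melting point, and remove detergent at 4 °C. Sparse lipid packing may create tension, but that is unproven, and the evidence covers only this channel. Before spending your session, use DEER on the labeled protein to confirm a shift away from closed-state distances.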